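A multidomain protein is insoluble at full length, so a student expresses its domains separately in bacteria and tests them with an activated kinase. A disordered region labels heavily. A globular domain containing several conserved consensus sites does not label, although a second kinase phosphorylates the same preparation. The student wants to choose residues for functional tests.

**Can the globular domain be excluded?**

It cannot yet. Bacterial fragments may misfold and mask sites that would label well in a smaller construct. The second kinase shows only that its own targets are accessible. How often such false negatives occur is not established, so the domain needs a direct check.

**What should that check be?**

For each site cluster, compare a longer fragment with a nested one of roughly 120 residues, cutting in loops and preserving the sites' flanks. Note solubility, run kinase-dead, tag-only and no-substrate controls, and calculate (signal minus background) divided by moles of substrate. Reproducible, kinase-dependent labeling of either fragment keeps the region in play. Provisional exclusion requires that short, soluble versions also fail.

**If a small piece labels less than the disordered region, which sites go forward?**

Conserved sites from both go forward, because brightness does not measure biological importance. Confirm the residues by mass spectrometry, seek native evidence in case truncation exposed them, and test alanine and glutamate mutants for rescue of a null.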